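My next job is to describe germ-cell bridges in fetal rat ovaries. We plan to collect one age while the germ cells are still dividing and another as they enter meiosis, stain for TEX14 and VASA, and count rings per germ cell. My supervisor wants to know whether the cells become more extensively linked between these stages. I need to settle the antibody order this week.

I should order anti-RacGAP as well. In fixed C57BL/6 mouse ovaries, TEX14 is present on about half of RacGAP rings at E12.5 and about 90% at E14.5, producing an increase that RacGAP counts lack. That is established for mice, so I need to find out how rat tissue behaves.

I will first stain a few ovaries per age for all three markers with identical settings, alongside wild-type mouse E12.5 and E14.5 controls. If the controls fall far from half and 90%, I will check staining and staging, since faint RacGAP can conceal the gap.

Scoring only rings between germ cells, I will divide each marker's count by germ-cell number and calculate the share of RacGAP rings carrying TEX14. That share shows whether marker choice matters, without telling me whether any RacGAP-only rings are young bridges or passing midbodies.

If the rat shares are high and similar, I will compare ring numbers with TEX14. If they are low or unequal, I will report both counts and base no connectivity claim on either alone.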